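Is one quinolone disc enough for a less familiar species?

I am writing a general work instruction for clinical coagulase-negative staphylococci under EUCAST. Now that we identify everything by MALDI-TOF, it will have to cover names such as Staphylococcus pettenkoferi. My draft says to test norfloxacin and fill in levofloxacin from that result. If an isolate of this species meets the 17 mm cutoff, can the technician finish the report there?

Best answer: Standard practice takes a norfloxacin pass as excluding levofloxacin resistance, but in S. pettenkoferi resistant isolates can pass too. The screen gets most isolates right, yet zones typically run around 36 mm, and a resistant one can still measure in the low to mid 20s.

Have the technician determine the levofloxacin minimum inhibitory concentration (MIC) by broth microdilution, starting from a 0.5 McFarland suspension in 0.9% NaCl. Above 1 mg/L is resistant, and above 0.001 up to 1 mg/L is susceptible at increased exposure. A levofloxacin gradient strip is a workable recheck when a passing isolate proves resistant by MIC.

Don't reserve MICs for smallish zones, because that selection rule is not validated. The misses are known in European clinical isolates with Bio-Rad discs, and you should assume that other brands need the same precaution.

Keep your standard screening instruction for other staphylococci, and add this line: "For S. pettenkoferi, report levofloxacin from a measured MIC, regardless of the norfloxacin zone."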